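Dear student,

After four days of expressing the sodium channel NaChBac, a fly's memory neurons can show normal calcium signals in their axons while hardly spiking at all. Slow depolarisations probably let the calcium in instead, helped by local compensation. Whenever a signal has two possible sources, its survival says little about the one you disturbed. Keep that in mind as we turn to your plan.

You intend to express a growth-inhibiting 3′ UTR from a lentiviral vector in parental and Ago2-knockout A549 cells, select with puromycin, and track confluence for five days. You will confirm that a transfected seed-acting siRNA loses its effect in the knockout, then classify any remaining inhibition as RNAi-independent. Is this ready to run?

Your readout, too, may have more than one source. Confluence is your calcium signal, Ago2 your spiking, and the other Argonautes your slow depolarisations. They can repress through seeds, so you might label real RNAi as something else.

The siRNA offers less assurance than it seems to. In HCT116 cells, deleting Ago2 can eliminate its effect yet leave vector-expressed shRNAs working, perhaps because prolonged expression loads other Argonautes. Labs disagree, so find out whether A549 behaves this way.

Before starting, add at least two proven seed-acting shRNAs and a scrambled control, with matching vectors, selection and timing. Check expression and compare within each genotype. Read those wells first, and count the UTR's persistence against RNAi only if the knockout rescues them.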